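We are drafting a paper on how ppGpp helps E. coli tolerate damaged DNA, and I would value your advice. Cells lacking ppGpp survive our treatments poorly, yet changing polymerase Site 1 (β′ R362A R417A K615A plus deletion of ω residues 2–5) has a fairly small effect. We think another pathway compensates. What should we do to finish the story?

Rule out incomplete inactivation before proposing compensation. Your substitutions leave guanine recognition largely untouched, so their mild effect can hide a major role for Site 1.

First, disable the guanine pocket with β′ K615A I619A D622A Q623A, retaining all of ω. Next, compare radiolabeled ppGpp binding to elongation complexes from wild type and both mutants, since residual binding by the older allele remains unproven. With binding loss verified, repeat your survival series. Expect the pocket mutant to approach ppGpp-null sensitivity, and pursue another pathway only for whatever difference remains.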